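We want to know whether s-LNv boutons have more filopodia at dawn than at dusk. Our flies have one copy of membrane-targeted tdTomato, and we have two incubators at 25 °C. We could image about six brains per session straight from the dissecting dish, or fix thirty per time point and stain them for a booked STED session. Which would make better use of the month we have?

The larger sample and sharper optics both come after a preservation step, so they help only if your target survives it. When a structure is lost in preparation, extra specimens just measure the remainder more precisely. Hair-thin membrane extensions can be lost like this, probably for want of adequate stabilisation, without any obvious harm to the tissue.

Your sixty stained brains could therefore show beautiful arbors, too few protrusions, and little contrast between dawn and dusk. You might report that filopodia have no rhythm when you had removed the evidence.

Take the six at a time. The abundant filopodia of living s-LNv boutons are lost on fixation, and STED will not bring them back. Offset the incubators' light cycles so that you can alternate dawn and dusk flies, and build up numbers across days. Verify that the two really run at the same temperature, since that may influence remodelling, as may the membrane reporter. Dissect each brain in saline just before its turn, attach it to poly-lysine-coated glass with the posterior face towards the lens, and aim to finish imaging within about 15 minutes. Record that delay and check that counts don't follow it. Report filopodia per bouton and per terminal, scored blind.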